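Feeding a fatty acid to worms that cannot make it is meant to reveal whether they need it to develop. Mixed into their food, the free acid can fail where the same dose of its methyl ester helps, possibly because the ester crosses membranes better. So two similar agents can give opposite answers, and the negative one may tell you only about delivery.

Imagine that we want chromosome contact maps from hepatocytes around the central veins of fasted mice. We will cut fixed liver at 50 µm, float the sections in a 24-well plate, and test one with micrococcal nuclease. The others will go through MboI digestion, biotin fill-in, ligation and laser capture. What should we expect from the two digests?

Once more, two agents have an obstacle between them and their target, and whichever crosses less readily will seem the weaker. Our obstacle is crosslinked liver. The worms can't tell us which enzyme loses, but that is known: micrococcal nuclease digests well at this thickness, and MboI poorly. Its greater size may be why, although that is untested. Expect a handsome nucleosomal ladder, and then an underdigested Hi-C sample with few junctions to sequence.

With the worms you change the agent. Here we keep MboI and change the specimen, cutting at 8–10 µm, roughly one nuclear diameter. You will object that such slices must fall apart. Fix small blocks in 1% paraformaldehyde for four hours at 17°C, and they withstand even the hour in 1.2% SDS at 65°C that prepares them for digestion. Then judge the preparation with MboI itself, looking for a shorter smear that returns to a sharp, high band on ligation.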